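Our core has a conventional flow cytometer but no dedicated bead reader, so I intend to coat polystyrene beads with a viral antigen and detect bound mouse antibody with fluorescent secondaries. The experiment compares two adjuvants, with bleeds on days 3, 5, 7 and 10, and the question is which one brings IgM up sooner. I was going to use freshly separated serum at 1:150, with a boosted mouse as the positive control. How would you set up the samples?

I would start by comparing your preparation with heated serum. In mouse serum on Luminex beads, active complement cuts antibody signals roughly two- to tenfold at 1:20. Faint IgM falls below the cutoff while a boosted control stays positive. Higher dilutions restore abundant IgG but not faint IgM, so both adjuvants could look slower than they are. That effect isn't established for cytometer beads like yours, and results differ between labs, which is why you should test it directly.

1. Split several early bleeds and naive sera into two portions each.
2. Heat one portion once at 56°C for 30 minutes and dilute it 1:20. Leave the other unheated at 1:150.
3. Stain them on one plate and acquire them together.
4. Give each preparation its own IgM cutoff from the matching naive sera, and do the same for IgG if you measure it. An unheated cutoff applied to heated samples risks false positives.

If heating distinguishes early bleeds from naive sera more clearly, use it at 1:20 for both adjuvant groups on every day.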